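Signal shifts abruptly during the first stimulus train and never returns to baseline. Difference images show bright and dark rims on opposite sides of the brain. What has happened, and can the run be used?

The head almost certainly moved when stimulation began and settled in a new position. Opposing bright and dark rims are the classic sign of displacement, as tissue enters voxels on one side and leaves them on the other. The run is often salvageable if it was a single small shift.

Play the volumes as a movie and plot the realignment parameters. One step followed by a plateau suggests that the head slipped, while jerks with every train suggest stimulus-driven muscle contraction. The main alternative is a field change, perhaps from body movement, which shifts EPI images along the phase-encoding direction. Rotation, or displacement between anatomicals taken before and after, confirms real head movement.

For a single step of less than about a voxel, discard everything through the first train and its recovery, realign the rest to a later volume, and calculate percent change from the baseline just before each remaining train. Register using an image from the new position. Keep the run if the rims disappear, baseline temporal SNR is normal and the responses are anatomically sensible, with the usual haemodynamic delay. Inspect the area around any electrode closely, since realignment cannot repair altered signal dropout. Because first responses often differ from later ones, compare the same trains across animals.

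Exclude the run if movement recurs with each train, the rims persist or your target has left the slices. Motion regressors cannot reliably separate movement from activation when they share the same timing. If you recorded electrophysiology, also check for an afterdischarge or altered evoked potentials suggesting that the electrode moved.

Next time, reseat the ear and bite bars, secure the leads with some slack, and check that anaesthesia is stable. Give a brief test train on the bench while watching the head and jaw, allowing several minutes of recovery before scanning. If they twitch, lower the current and check for leakage or a misplaced electrode.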